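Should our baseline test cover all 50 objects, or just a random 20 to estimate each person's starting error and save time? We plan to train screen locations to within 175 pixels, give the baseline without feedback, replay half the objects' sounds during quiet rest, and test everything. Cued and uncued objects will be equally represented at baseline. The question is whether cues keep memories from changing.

Many people would worry that testing itself strengthens memory, but both your conditions get equal practice. The bigger issue is that a loose criterion lets every item acquire its own lasting offset, with a direction as well as a size. Summarize starting points as distances from the truth, and you can no longer tell what stayed still from what circled the target.

For example, an object placed 70 pixels off can move 24 pixels sideways and end only 74 off. Its sound presumably revives the learner's version of the location, so preventing that movement is just the benefit you're seeking. An accuracy score would barely register it, however precisely you adjusted for starting error, and you might dismiss an effective cue.

Test all 50, because each object needs its own reference point. Save the coordinates and preregister drift, the straight-line distance from baseline placement to final placement. Discard likely guesses, such as baseline errors beyond the person's mean plus two standard deviations, and balance the remaining sets on baseline error. Looking at all objects together, make sure that most participants have lower mean drift than mean final error. If they don't, use error. If they do, subtract cued from uncued drift for each person, test that against zero, and present accuracy as the secondary result.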